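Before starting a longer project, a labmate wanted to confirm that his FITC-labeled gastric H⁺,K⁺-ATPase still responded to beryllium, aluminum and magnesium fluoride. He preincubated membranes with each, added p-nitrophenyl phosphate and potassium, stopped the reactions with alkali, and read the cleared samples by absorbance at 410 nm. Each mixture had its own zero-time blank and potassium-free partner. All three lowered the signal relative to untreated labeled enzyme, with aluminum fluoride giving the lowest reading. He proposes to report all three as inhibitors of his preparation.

His reading is sound, and the aluminum sample belongs in the report. A low value with aluminum fluoride is suspect when the measured quantity is FITC fluorescence, because the complex can quench the dye and imitate a conformational change. Here, however, he measured the absorbance of released p-nitrophenol. The label is on the protein, but its emission plays no part in that number, so dimming it cannot create apparent inhibition.

He can finish the analysis in the ordinary way. He should subtract the zero-time blanks, then subtract each potassium-free value to obtain potassium-dependent activity. Percent inhibition is 100 × (1 − treated activity/untreated activity). As with any endpoint assay, product formation should be linear over the incubation, and replicates should support any claimed difference between treatments.

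His substrate was also the right choice, since FITC blocks ATP binding while leaving the enzyme able to hydrolyze p-nitrophenyl phosphate. He can list the three results side by side, state the concentrations and preincubation time, and conclude that the labeled pump remains sensitive to each complex.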